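An Alzheimer's researcher would naturally assume that a band detected by an amyloid antibody, and absent from normal mice, is amyloid. But I read that mice expressing only human tau can show one near 55 kDa, possibly through cross-reaction. Normal mice lack both transgenes, so they cannot reveal which is responsible.

What I take from this is that a matching position doesn't identify a molecule.

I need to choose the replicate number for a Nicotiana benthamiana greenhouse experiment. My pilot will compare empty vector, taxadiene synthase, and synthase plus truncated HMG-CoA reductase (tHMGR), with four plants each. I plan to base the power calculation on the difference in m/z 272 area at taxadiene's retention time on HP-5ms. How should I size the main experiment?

My effect size would also come from one shared position. The empty vector is my normal mouse, and tHMGR my second transgene. I could overestimate the effect, and more plants would only measure the error more precisely.

HMGR, particularly tHMGR, raises a host compound that nearly coelutes with taxadiene and shares m/z 272, 257, 122 and 107. I'll add a booster-only group to the pilot and check full scans for 218, 203, 175 and 147. Subtracting that group's area would assume that the synthase leaves the compound unchanged, so I'll separate the peaks, and calculate replicates from the variance of taxadiene alone.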